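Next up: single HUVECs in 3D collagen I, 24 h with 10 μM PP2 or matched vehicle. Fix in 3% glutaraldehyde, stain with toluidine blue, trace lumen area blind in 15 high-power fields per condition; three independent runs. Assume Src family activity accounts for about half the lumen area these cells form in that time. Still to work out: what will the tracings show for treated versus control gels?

Let's set the control lumen area at 100. By our assumption, about 50 depends on Src family activity, so we need to know how fully PP2 removes that part and whether it touches the rest. Cellular ATP makes PP2 much less potent than it is against purified enzyme, but 10 μM is normally enough for strong inhibition. A small molecule also crosses a thin, watery collagen gel quickly relative to 24 hours, so we should get most of the available effect.

Could the chemical scaffold itself disturb lumens? Matched vehicle would not reveal that. To change our prediction substantially, though, it would have to remove a good part of the remaining 50 through toxicity or disrupted membrane traffic. Cells generally tolerate this dose for a day, and we have no particular reason to expect such an effect. The related compound PP3, which does not inhibit Src, would check it directly.

Inhibition of other kinases is more plausible, since PP2 is not fully selective at 10 μM, and PP3 would not settle that. It could push the area somewhat lower, while residual Src activity would push it higher. Neither gives us grounds to expect complete loss of lumens or no response. Fixation and staining are shared between the groups, and we are tracing area directly, so modest proportional shrinkage should leave the ratio intact.

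We should therefore expect treated gels to show roughly half the control lumen area per field, with smaller lumens and more cells having only small vacuoles or no open space. We should keep those cells and any lumen-free fields in the measurement, because tracing only successful lumens would understate the reduction.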